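A chemist grafting polymer onto cellulose would naturally assume that whatever survives washing is attached. Yet separate crosslinked particles become trapped as the cellulose precipitates, and they swell the infrared estimate of grafting. Any signal shared by target and bystander will overstate the target.

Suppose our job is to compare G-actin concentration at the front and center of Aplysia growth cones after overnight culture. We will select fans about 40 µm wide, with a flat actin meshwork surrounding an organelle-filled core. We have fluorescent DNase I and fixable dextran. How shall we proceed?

Our probe has bystanders too, and dividing by dextran won't remove them. Filament pointed ends and mitochondria bind DNase I and get counted, like those particles. The small amount of evidence available puts most of this residue in the core, so we would probably underestimate enrichment at the front.

The chemist can spin the bystanders out. Ours are anchored, so we wash out the target instead. Permeabilize living sister cells for 3–5 minutes with 1% Triton in stabilizing buffer containing phalloidin and taxol, at about 1000 mOsm. Wash, fix and stain them alongside fixed-first cells. Then report the fraction of DNase I staining that survives in each region beside the usual DNase I/dextran ratio.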